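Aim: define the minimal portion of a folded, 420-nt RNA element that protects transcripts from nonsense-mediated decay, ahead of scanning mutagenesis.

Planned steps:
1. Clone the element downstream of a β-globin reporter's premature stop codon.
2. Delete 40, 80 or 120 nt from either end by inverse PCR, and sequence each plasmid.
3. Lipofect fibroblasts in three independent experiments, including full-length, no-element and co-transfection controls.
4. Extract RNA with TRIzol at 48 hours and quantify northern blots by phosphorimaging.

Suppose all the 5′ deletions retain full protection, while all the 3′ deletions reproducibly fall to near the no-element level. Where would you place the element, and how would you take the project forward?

The simplest reading is that the first 120 nt are dispensable and something essential lies in the last 40, placing the element within nucleotides 121–420. Before adopting those boundaries, consider what else the deletions change. Transfection differences are covered by your control. Shortening the 3′ UTR should, if anything, weaken decay, and both series shorten it equally, so length alone does not explain the asymmetry.

Position is harder to dismiss. Each 5′ deletion moves the remaining sequence closer to the stop codon, whereas the 3′ deletions leave that spacing unchanged. Protection from decay often depends on proximity to the terminating ribosome. The 5′ region could therefore normally contribute, with its loss masked when similar downstream sequence slides into its place. The result shows that 121–420 is sufficient when next to the stop, but it does not show that 1–120 is inert.

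Folding complicates the other boundary. All three 3′ deletions remove the same last 40 nt, so their agreement may reflect a single defect. That segment could carry a binding site, but it could equally close a helix whose stranded partner then misfolds an internal core. In that case, a fragment trimmed from both ends might work even though the 3′ truncation fails, and a scan focused on the terminus would miss the functional sequence.

I would treat 121–420 as a working fragment with neither boundary established, and make two additions before scanning. First, replace the deleted 5′ 120 nt and, separately, the last 40 nt with neutral sequence of equal length, to separate sequence requirements from spacing. Second, test overlapping windows of roughly 150–200 nt across the whole element, guided by its predicted fold and placed at the same distance from the stop. Then scan the smallest fully protective fragment. I am fairly confident that 121–420 suffices in this reporter, but assigning the core to its 3′ end risks mapping a structural support.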